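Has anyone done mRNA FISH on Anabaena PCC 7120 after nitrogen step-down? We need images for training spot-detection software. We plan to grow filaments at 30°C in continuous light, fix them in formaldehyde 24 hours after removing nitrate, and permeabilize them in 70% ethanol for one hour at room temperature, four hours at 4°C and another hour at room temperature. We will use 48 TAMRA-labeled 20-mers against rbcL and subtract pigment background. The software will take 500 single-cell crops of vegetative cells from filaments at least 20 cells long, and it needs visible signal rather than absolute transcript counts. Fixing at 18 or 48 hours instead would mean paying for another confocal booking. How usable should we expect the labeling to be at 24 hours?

Whether someone has used this exact protocol isn't something I can confirm, but we can work out what to expect.

Our first worry would be that removing nitrate lowers rbcL expression. It can early on, but PCC 7120 adapts. By about 24 hours it has normally made heterocysts and begun fixing nitrogen, and the vegetative cells need Rubisco to supply them with carbon. Heterocysts turn rbcL down and have a resistant envelope, but we aren't cropping those. At 18 hours we could catch recovery less complete, while 48 hours offers little that we need.

Could the probes fail to get in? Cyanobacteria have thicker peptidoglycan than E. coli, and we have no lysozyme step, so uneven entry is a risk. Still, 20-mers are small, our ethanol treatment is long, and we can tolerate missing some transcripts because we don't need counts. Changing the fixation time would be unlikely to help anyway.

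Pigment is harder to dismiss. Ethanol extracts much of the chlorophyll, but fixed phycobiliproteins can remain and fluoresce in the TAMRA channel, and we can't rely on starvation bleaching once nitrogen fixation starts. Subtraction removes the average background but leaves its noise. In our favor, up to 48 dyes on an abundant message should give substantial signal.

That abundance could itself work against us, because many transcripts in a cell only a few micrometers across can merge into patches. Brighter labeling could then mean fewer separable spots. However, our stated requirement is visible signal, so clustered foci should serve, provided we don't treat each as a single molecule. Some filament breakage is also tolerable, since we can select the long ones.

So let's keep the 24-hour fixation and the existing booking. We should expect usable labeling in most vegetative cells, probably a mixture of spots and brighter clusters. We can be quite confident about the timing and moderately confident about the contrast. Our one precaution should be a no-probe aliquot, processed identically and imaged in the same session, so that we don't train the software on pigment.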